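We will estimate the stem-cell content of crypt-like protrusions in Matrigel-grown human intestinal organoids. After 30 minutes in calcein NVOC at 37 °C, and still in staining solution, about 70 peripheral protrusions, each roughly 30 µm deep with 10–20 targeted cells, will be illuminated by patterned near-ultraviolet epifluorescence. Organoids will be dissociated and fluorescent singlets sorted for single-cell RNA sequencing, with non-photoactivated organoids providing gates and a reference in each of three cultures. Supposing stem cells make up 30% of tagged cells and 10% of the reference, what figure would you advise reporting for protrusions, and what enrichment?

Report about 30% stem cells in protrusions, a threefold enrichment over the whole-organoid reference, or 20 percentage points higher. Calculate the ratio within each culture and give the spread across the three.

Could the light tag only the outermost cells and miss deeper ones? It would have to fade substantially within 30 µm, which is only two or three cell diameters. Near-ultraviolet light passes well through that much unpigmented tissue, and Matrigel is largely transparent to it. Cells throughout each protrusion should therefore be activated, making a meaningful depth bias unlikely. Choosing peripheral protrusions also keeps most of the organoid body out of the light path.

The non-photoactivated organoids set the background fluorescence gate, and both samples undergo the same dissociation and sequencing, so cell-type differences in recovery should largely cancel in the ratio. Seventy protrusions provide 700–1,400 targeted cells before losses. Recovering even 200 would give a sampling error of roughly three percentage points, enough to separate 30% clearly from 10%.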